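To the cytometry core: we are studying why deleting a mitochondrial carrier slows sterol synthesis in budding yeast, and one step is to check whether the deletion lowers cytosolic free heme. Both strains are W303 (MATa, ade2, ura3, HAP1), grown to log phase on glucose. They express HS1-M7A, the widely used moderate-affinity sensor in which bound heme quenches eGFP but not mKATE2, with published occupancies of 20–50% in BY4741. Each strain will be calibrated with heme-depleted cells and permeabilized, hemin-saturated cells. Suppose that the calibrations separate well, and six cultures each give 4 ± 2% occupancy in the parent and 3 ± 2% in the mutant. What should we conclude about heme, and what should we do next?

The tempting reading is that 4% and 3% are indistinguishable, so the deletion leaves cytosolic heme alone. The question is whether a real decrease would have looked any different.

A dead sensor would give matching values, but the well-separated calibrations show that it responds to heme. Differences in expression are largely handled by the mKATE2 ratio and by calibrating each strain. Neither point shows that living cells fall within the useful part of the binding curve.

The parent is in fact almost at the empty end. For simple binding at this occupancy, halving free heme would move the reading from 4% to about 2%, and removing it altogether would move it only four points, against a spread of two. The mutant's 3% therefore fits both no change and a biologically substantial loss. More cultures would tighten the means, but an error of a point or two in either strain's empty calibration would remain as large as the effect being sought.

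The published 20–50% does not rescue the comparison, since it comes from another background. BY4741 is known to carry a defective HAP1 allele, whereas these strains have the functional heme-responsive regulator, so their heme economy could well differ. That is a possible explanation, not an established one. The ade2 mutation offers another, because adenine-limited cells accumulate a fluorescent pigment that could mimic unquenched eGFP. Log-phase growth makes this less likely, and background shared with the depleted calibration would partly cancel. Even if pigment contributed, the comparison would remain uninformative.

The firm conclusion is that this measurement cannot say whether the deletion lowers free heme, and heme remains a candidate cause of the sterol defect. The next step is to repeat the calibrated comparison with the original, higher-affinity HS1 sensor. Because that sensor risks saturation, the parent should first be shown to sit clearly between the endpoints and to fall on partial inhibition of heme synthesis with succinylacetone. Only then would an unchanged mutant value count as evidence against a heme shortage.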